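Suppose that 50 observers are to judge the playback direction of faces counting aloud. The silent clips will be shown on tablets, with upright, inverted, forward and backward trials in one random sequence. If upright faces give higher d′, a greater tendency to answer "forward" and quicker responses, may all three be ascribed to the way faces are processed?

The observer here must rule on one sort of normality while another, more obvious sort changes unpredictably. Under such conditions the obvious property probably contaminates the ruling, and adjusting to it may take time. Being upright would then earn a face extra "forward" answers, and switches would weigh most on inverted trials. Two of the three apparent findings about faces could come from the procedure.

Only the d′ advantage can be reported with confidence, since it occurs whether orientations are mixed or separated. Interleaving alone can produce the criterion and speed differences, so the report should say that they may reflect response association and switching costs. Before claiming more, run a control with the same clips and trial count, orientation in separate blocks, and half the observers in each order. If mixing is responsible, those two differences should dwindle while the sensitivity advantage remains.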